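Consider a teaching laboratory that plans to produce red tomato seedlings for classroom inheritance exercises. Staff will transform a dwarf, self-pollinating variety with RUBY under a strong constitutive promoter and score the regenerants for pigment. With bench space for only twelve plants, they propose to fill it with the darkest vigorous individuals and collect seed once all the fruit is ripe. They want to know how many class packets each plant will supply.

Seed yield has to be measured, since vigor can be a poor guide to it. Lettuce provides the warning. Its uniformly deep red RUBY primary transformants can grow well and bear yellow pollen while producing almost no selfed seed. If the burden of pigment synthesis is responsible, tomato could suffer too, although lettuce yields cannot supply an estimate for another species.

Grow wild-type plants to flower at the same time, and record which transformants survive. On a few dark plants and green controls, tag about ten early flowers each for selfing. Emasculate another ten and apply wild-type pollen. Count filled seed per tagged flower, scoring dropped flowers as zero, and multiply by the expected flower number to estimate supply.

Meanwhile, continue using the dark plants as mothers. In lettuce this direction gives progeny, if perhaps only a few, whereas the reverse cross fails. Where pink seedlings would serve, a weaker promoter is worth trying first, with the same counts.

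The laboratory should divide its twelve places among dark, paler and wild-type plants, and commit to packet numbers after opening the first fruits.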